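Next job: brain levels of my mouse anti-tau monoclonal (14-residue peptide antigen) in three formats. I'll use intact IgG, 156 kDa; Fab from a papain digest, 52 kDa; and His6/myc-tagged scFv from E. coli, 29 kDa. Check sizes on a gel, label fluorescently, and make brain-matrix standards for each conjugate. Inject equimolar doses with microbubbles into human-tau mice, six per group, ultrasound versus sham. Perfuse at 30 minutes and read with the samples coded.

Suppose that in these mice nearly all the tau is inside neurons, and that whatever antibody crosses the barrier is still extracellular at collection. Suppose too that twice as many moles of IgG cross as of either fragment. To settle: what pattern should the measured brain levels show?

Fluorescence reports the labelled antibody present in the tissue, whether or not it has bound tau. Ultrasound and microbubbles open the barrier temporarily and let antibody into the interstitial space. Perfusion clears the vessels but leaves that material largely in place. Each conjugate's own brain-matrix curve corrects for its dye load and quenching, so the readings can be compared in moles.

Could the lack of accessible tau change the pattern? With tau inside neurons and antibody outside, there is little binding, so the IgG's two binding sites give it no retention advantage. Unbound antibody still counts, though, and interstitial clearance generally takes hours. Over 30 minutes, even the fragments should lose too little to alter the pattern much. The levels will mainly reflect how much crossed.

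The ultrasound groups should therefore show IgG at about twice the molar level of Fab or scFv, with the two fragments about equal. All three sham groups should be low, near background, and well below their ultrasound counterparts.

Expressed by mass, the same result would be 312:52:29, making IgG about six times Fab and about eleven times scFv. I'll report moles per gram of brain so that molecular weight does not inflate the comparison, and describe the result as delivery to brain tissue, since tau binding contributes little at this stage.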